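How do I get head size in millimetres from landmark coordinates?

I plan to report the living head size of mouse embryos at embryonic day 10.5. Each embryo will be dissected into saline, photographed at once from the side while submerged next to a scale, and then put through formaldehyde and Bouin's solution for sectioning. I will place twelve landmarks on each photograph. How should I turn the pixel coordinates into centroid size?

A photograph records the head as it was at that moment. Formaldehyde followed by Bouin's can take about a quarter off the linear size of these soft heads. Results differ between labs, so anyone inferring living size from fixed heads should check against fresh ones. Your pictures, however, come before any fixative.

Convert the coordinates to millimetres using the scale, and average them to locate the centroid. Add up the squared distances from the landmarks to that point and take the square root. Report that value without correction.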